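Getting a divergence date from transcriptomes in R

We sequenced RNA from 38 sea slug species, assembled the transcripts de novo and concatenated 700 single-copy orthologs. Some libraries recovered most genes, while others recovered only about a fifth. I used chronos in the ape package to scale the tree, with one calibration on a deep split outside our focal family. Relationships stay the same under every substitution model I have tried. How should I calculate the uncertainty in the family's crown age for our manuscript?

Most people would loop chronos over bootstrap trees and quote the middle 95% of ages. That captures sampling noise within one matrix, but can miss a much larger uncertainty from how the matrix was made.

Like treePL, chronos works from the branch lengths you supply. Approximately, family age = calibration age × family depth / calibrated node depth. Fragmentary transcripts and hard-to-align outgroups can affect those depths unequally, even when relationships never change. I would do the following.

1. Align the same orthologs and species in at least two defensible ways, including a codon-aware method such as MACSE. Keep your current pipeline as one version.
2. Apply three completeness cutoffs to each alignment. Given your recovery, try 15%, 50% and 80% of genes per library. Retain the species needed to define the family's crown and the calibrated split.
3. For every matrix, estimate branch lengths anew, choose the smoothing parameter by cross-validation and date its bootstrap trees. Leave the calibration identical throughout. This comparison is the essential part, and treePL has cross-validation built in if that is easier.
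4. Date any mitochondrial transcripts separately, taking care if their recovery is patchy.
5. Wherever intervals do not overlap, compare the depth ratios and examine outgroup alignments and unusually long tips. Change one processing step at a time. Also rerun on the species common to all versions, because dropping libraries changes taxon sampling.
6. Try alternative calibration ages and clock models on the youngest, oldest and preferred versions, choosing the last by data quality.
7. Tabulate all ages and intervals. Put the span of defensible results in your abstract as a sensitivity range, since it has no 95% interpretation.

Allow for differences of tens of percent. That expectation rests on little evidence, and neither the size nor the direction may carry over to sea slugs, so wait for your own runs before calling the date stable.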